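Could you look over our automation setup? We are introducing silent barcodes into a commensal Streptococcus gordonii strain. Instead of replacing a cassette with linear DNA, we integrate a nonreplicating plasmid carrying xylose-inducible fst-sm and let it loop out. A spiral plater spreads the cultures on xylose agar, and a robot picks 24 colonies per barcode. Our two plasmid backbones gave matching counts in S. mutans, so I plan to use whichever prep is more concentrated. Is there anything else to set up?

Choose the backbone by its behavior in your strain. Looping out still relies on xylose stopping cells that keep the cassette, and matching S. mutans counts can hide a thousandfold difference. In S. gordonii, fst-sm selects with XylR(A7T) but hardly at all with XylR(A7S), so the robot could pick nothing but unresolved integrants. This is known from one strain and needs checking in your design.

First, sequence the repressor, promoter, ribosome binding site, and fst-sm in both backbones, and obtain A7T if it is missing. Integrate each at the barcode site. Spiral-plate several clones with and without 1% xylose, keeping the plasmid's antibiotic in both plates so that true excisants do not count as escapers. Calculate R as CFU/mL without xylose over CFU/mL with xylose.

Use a backbone with R of at least 1,000 and healthy uninduced growth. If R is close to one, try another variant and a second site instead of raising the pick count. Finally, confirm marker loss and sequence the barcodes, because excision can also restore the original allele.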